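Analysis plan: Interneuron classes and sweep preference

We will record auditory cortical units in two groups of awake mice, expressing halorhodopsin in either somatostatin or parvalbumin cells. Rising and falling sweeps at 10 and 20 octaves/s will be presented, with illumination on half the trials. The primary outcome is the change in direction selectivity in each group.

We will omit a full power series, because strong suppression can eliminate sound responses and leave cortex irreversibly bursty, compromising control trials too. After recording an unexposed baseline, we will increase brief pulses from dim and stop once spontaneous firing clearly rises. Since brightness does not measure suppression, groups will be matched on 100 × (on − off)/off, within 25–100%.

The risk is unquantified and laboratories' results differ, so we will check light-off rates, burstiness, and evoked responses against baseline after calibration and at session end. Null results following persistent shifts will be reported as unresolved.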